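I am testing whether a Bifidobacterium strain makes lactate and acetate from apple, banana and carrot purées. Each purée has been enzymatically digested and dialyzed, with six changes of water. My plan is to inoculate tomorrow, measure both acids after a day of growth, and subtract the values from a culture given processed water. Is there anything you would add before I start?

Take a sample from each tube as soon as you inoculate it, centrifuge it at once and freeze the supernatant for assay. Even thorough dialysis may leave acids in a purée digest, and your subtraction would credit them to the strain. An acid can even decline while remaining above the water culture. Subtract each tube's initial concentration from its final one, then subtract the corresponding change in the water culture to get the purée's net effect. Retention is too poorly documented to predict, so measure it for all three purées.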